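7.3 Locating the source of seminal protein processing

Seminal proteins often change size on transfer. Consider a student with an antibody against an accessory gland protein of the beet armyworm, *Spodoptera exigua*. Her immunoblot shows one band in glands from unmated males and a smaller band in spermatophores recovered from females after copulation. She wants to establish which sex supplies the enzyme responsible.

Such blots arise from samples in which both sexes' secretions have mixed, so they cannot identify the enzyme's source. Instead, part the moths five minutes into copulation. The male completes his spermatophore externally. Collect it when finished, freeze it promptly, extract with protease inhibitors, and blot it beside virgin glands.

Cleavage can still occur in such spermatophores, and finding the smaller band there points to a male protease. The evidence covers only one protein, and brief coupling might leave female traces, so include natural spermatophores and virgin female tracts as checks.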